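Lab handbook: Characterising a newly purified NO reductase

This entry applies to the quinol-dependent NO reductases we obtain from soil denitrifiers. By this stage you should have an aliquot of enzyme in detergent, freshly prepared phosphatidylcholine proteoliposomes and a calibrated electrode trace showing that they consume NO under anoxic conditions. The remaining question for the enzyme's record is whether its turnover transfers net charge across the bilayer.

An enzyme that builds an opposing gradient should accelerate when that gradient collapses. The customary treatment, valinomycin followed by a protonophore, can obscure this because valinomycin may inhibit the reductase. Give the first three steps the most care.

1. Screen the additives on the detergent aliquot. Run solvent, each ionophore and the combination with your working donor and concentrations. Record f = ionophore rate / solvent rate. Micelles sustain no gradient, so this isolates effects on the enzyme. An f around 0.7 would shrink a true doubling to about 1.4-fold. How widely valinomycin inhibits these enzymes is uncertain, so screen every new one.

2. Treat unused liposomes with a single protonophore whose f is near 1. Begin with about 10 µM CCCP, and validate FCCP separately if you substitute it. Samples already exposed to valinomycin still contain it. Dividing an observed ratio by f is only approximate, because micelles and membranes take up compounds differently.

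3. Collect coupled and uncoupled traces separately, continuing until the NO is gone. Locate peak activity, usually around 5–10 µM, and read both slopes at that same concentration. Uncoupled rate divided by coupled rate is the respiratory control ratio (RCR). Avoid readings above roughly 20 µM, where NO may inhibit the uncoupled sample selectively.

4. Change the donor system, for example from menadione/dithiothreitol to phenazine methosulfate/ascorbate, because donor chemistry can create its own gradient. Also run a non-electrogenic cytochrome c-dependent NO reductase under the same conditions. It should not accelerate.

5. For comparisons between preparations, co-reconstitute an aa3-type cytochrome c oxidase and divide the NO RCR by the oxygen RCR. This allows for overall batch quality, although the two proteins seldom share a vesicle.

6. Report a reproducible, fully controlled RCR near 2 as supporting electrogenicity, with no claim about pumping or proton pathways. A value near 1 is consistent with electroneutrality only after direct inhibition is excluded. Even then, measure membrane potential directly, because turnover limited by a gradient-insensitive step gives the same reading.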